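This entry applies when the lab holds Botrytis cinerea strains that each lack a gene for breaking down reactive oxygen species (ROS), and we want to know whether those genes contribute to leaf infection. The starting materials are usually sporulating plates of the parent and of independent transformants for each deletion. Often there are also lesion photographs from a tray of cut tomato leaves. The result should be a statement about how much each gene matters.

The usual approach is to compare lesions on detached tomato leaves and dismiss any gene whose mutant looks normal. Those leaves can largely hide defects that appear on attached leaves of other plants.

1. Confirm normal unstressed germination and growth, and agreement between transformants. General sickness also shrinks lesions.
2. **Inoculate all strains simultaneously on attached bean, Nicotiana benthamiana and Arabidopsis, alongside tomato.** This step matters most, because no single host reveals every defect. Use three runs, five plants per host and at least three inoculations per plant and strain.
3. Use ungerminated conidia at 100,000/mL. Pregermination increases ROS tolerance and blunts the test.
4. Give bean and tomato 20 µL droplets in Gamborg's B5 with 25 mM glucose. For Arabidopsis, use B5 with 50 mM glucose and 0.3% agar. For N. benthamiana, set spore-bearing water-agar plugs over 10 µL of bean medium.
5. At 48–60 hours, subtract droplet area from infected area and divide by the parent's mean for that host and run, making hosts comparable. Record the fraction of inoculations forming lesions too, since some mutants often fail to establish.
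6. Fit lesion size to strain, host and strain × host, accounting for run and plant. If the interaction is supported, report each host separately, because averaging dilutes defects. Call genes dispensable only for the assays tested.
7. To implicate host ROS, compare normal and RBOHD-impaired Arabidopsis. Prefer an activation-impaired line, as the knockout has altered growth and defence hormones. Because the parent also benefits slightly, calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with a confidence interval. R above one supports preferential rescue, which will probably be partial.

Evidence for the host ranking is thin, and a weaker tomato burst is unproven. Compare attached and detached leaves of one species before blaming species, and pilot again for other cultivars or gene classes.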